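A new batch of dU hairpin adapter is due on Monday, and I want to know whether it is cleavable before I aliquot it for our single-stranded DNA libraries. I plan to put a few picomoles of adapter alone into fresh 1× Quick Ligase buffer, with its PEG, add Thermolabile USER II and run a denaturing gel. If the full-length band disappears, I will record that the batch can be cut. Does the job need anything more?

A cleavage gel reports on the substrate that was in the tube, under the conditions in that tube. So I should be clear about what mine will contain and what I want to claim.

The troublesome case is ligated product in a completed Quick Ligase/PEG reaction that has been heated to 95°C and diluted twofold. USER II added there cuts only about a tenth, for an unknown reason, while a free-adapter control looks fine. That is when I would check ligated product and, unless direct addition worked, column-purify and digest in CutSmart.

My tube holds free adapter in fresh, full-strength buffer, and my question is about that adapter. USER II cuts it almost completely under these conditions, even with 17.5% PEG 6000. Whether the trouble elsewhere comes from something in the heated ligation or from half-strength buffer, I will have neither. A column would only cost me material and time.

Here is what I will do:

1. I will make one mix of adapter in fresh ligation buffer and divide it equally between two tubes.
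2. I will add 1 U of USER II per 10 µL to one tube and a matching volume without enzyme to the other, keeping the final buffer at full strength.
3. I will incubate both for 15 minutes at 37°C.
4. I will process them identically and load equal amounts side by side on a denaturing gel.
5. I will quantify the intact adapter band and calculate the cleaved fraction as 1 − (treated intensity / untreated intensity).

I will note where the dU sits, since free adapter cuts more completely with it in the stem than in the loop. If the band is nearly gone, my record will say that this batch is cleavable as free adapter. I am going ahead with the direct digest, with no cleanup.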